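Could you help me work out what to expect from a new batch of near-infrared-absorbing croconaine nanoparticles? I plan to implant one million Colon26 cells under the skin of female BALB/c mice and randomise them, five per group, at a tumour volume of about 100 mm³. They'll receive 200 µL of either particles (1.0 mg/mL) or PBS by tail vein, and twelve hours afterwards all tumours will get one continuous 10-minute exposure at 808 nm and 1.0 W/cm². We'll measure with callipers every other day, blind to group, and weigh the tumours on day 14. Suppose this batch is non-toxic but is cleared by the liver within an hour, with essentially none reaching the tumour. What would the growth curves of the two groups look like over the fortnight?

Photothermal treatment needs the absorber and the light in the same place at the same time. Croconaine particles in a tumour convert 808 nm light into heat, and holding the tissue at roughly 50 °C for several minutes destroys it. If the liver clears this batch within an hour, then at twelve hours there is essentially no dye in the tumour or its blood supply. The laser meets the same tissue in both groups.

Could the light alone heat the tumours enough to slow them? Water and haemoglobin absorb fairly weakly at 808 nm, and albino BALB/c skin lacks melanin. At 1.0 W/cm² for ten minutes, I would expect several degrees of warming, levelling off at roughly 38–42 °C as blood flow and conduction carry heat away. That is too mild and brief to ablate a tumour or appreciably delay its growth. Both groups also get the same exposure, so any small effect would be shared and could not separate the curves.

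You should therefore see two overlapping curves rising steadily from about 100 mm³, with no regression, no real pause after irradiation and none of the dark scabbing that follows ablation. Taking a rough doubling time of three to four days for Colon26, both groups might reach 300–500 mm³ by day 7 and 1,000–2,000 mm³ by day 14. The exact pace depends on your cell stock, and the fastest tumours may reach your humane size limit before the fortnight ends.

With five mice per group, the error bars will widen as the tumours grow, and one mean may sit somewhat above the other by chance. The day 14 tumour weights should likewise be similar, correctly showing that this batch gives no benefit over PBS plus laser.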